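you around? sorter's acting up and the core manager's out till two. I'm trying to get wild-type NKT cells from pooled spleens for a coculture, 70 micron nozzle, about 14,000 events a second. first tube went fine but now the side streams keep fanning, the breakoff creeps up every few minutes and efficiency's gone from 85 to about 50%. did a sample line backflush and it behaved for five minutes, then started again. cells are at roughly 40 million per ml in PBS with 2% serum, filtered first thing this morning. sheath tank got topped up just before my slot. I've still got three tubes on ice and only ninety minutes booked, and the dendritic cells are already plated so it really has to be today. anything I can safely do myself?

My best bet is clumps partly blocking the nozzle, since the cells are concentrated, were filtered hours ago, and backflushing briefly helped. Air from the sheath refill comes next. You can tackle both in about twenty minutes.

Stop the sort, and cap and set aside your good collection. Let aerosols clear according to the core's rules before opening the chamber. Dilute the cells to about 20 million per ml in cold buffer with 1 to 2 mM EDTA, and filter through 35 to 40 micron mesh just before loading each tube. If they're stringy, use DNase I at about 50 micrograms per ml with magnesium instead of EDTA.

Meanwhile, watch the stream without sample. If it's steady, suspect the cells. If it drifts, suspect a dirty nozzle or air. Check that sheath pressure is steady and look for bubbles in the sheath filter. If you're trained to, bleed the filter, then stop the stream and sonicate the removable nozzle in water for a minute. Dry any wet deflection plates only with the high voltage confirmed off, and don't open the pressurised tank.

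Restart, wait for five minutes of stable breakoff, and redo the drop delay. Resume at about 8,000 to 10,000 events a second into a fresh tube of medium, and check purity early. Keep anything collected during fanning separate until you've checked it too.

An hour at that rate covers only about 30 million cells. If you have far more and magnetic beads are handy, have someone deplete B cells while you fix the stream, which roughly halves the load. Otherwise, sort enough for the essential wells first.

If it still drifts after one clean, stop and message the manager now for a slot at two. Your cells should manage a few more hours on ice, and the dendritic cells can wait until this afternoon.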